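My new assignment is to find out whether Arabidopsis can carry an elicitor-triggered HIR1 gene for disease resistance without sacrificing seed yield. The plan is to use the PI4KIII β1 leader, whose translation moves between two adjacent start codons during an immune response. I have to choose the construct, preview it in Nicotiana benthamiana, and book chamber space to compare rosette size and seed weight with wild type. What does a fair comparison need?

The standard move is to start HIR1 at the second codon and knock the first out of frame, but that leaves the payload partly on at rest. I could spend a season measuring the cost of a leaky junction and mistake it for the cost of inducible defense. In all likelihood, some ribosomes miss the first start and take the next.

A better Kozak context alone won't close the leak, and even a 21-nucleotide spacer alone leaves a trace. I need context, spacing and frameshift at once. I'll keep the 576-nucleotide leader, put an adenine-rich context with a purine at −3 before start one, and add five histidine codons and a thymine between the starts. Then I'll inspect the junction for stray starts and for stops in the first frame ahead of HIR1.

This version stays inducible in stable Arabidopsis without lesions or reduced growth or seed weight. A resting band in my N. benthamiana preview wouldn't disqualify it. I'll book the chamber for combined-junction lines in which elicitation raises HIR1 protein but not its transcript.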